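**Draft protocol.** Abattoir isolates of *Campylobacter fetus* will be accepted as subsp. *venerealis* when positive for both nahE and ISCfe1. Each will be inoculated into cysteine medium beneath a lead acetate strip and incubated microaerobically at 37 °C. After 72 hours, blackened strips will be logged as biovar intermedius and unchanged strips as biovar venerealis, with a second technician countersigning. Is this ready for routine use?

**Comments.** The draft turns the lack of a signal on one occasion into a permanent identity. Wherever individuals work at different speeds, a time limit adequate for most will write off the slowest. In mouse marrow culture, one kind of progenitor looks barren at the standard one-week harvest, although its output of dendritic cells peaks after a fortnight, probably because it takes a longer developmental route.

Here the ones written off would be intermedius isolates that make H₂S slowly, possibly because their metabolic activity is low. Both technicians would agree on a white strip, and the log would still overstate biovar venerealis.

A 72-hour negative cannot establish that biovar, because about a fifth of intermedius isolates have yet to react. Amend the protocol as follows.

1. Use sealed containers and an uninoculated control, since contamination could imitate a late positive.
2. At 72 hours, log black strips as intermedius and white ones as pending.
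3. Read again at five days, which recovers most slow producers.
4. Test remaining negatives by L-cysteine transporter PCR. Log 714 bp as intermedius and 310 bp as venerealis, alongside the strip result and incubation time.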